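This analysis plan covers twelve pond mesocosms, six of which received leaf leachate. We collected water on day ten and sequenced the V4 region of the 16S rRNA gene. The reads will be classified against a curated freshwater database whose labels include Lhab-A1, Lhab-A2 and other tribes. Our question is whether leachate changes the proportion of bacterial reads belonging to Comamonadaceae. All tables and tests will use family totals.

We will use the curated alignment and its taxonomy as supplied.

That choice would need more care if we were separating closely related genera. They differ at so few positions that small errors in a reference alignment can rearrange them. Lhab-A2, for example, appears to contain both *Limnohabitans* and relatives of *Polaromonas*. A genus count would call for realigning references and reads together, including all neighbouring genera, and checking stability across sequence lengths.

Our outcome, however, is a family total. Both parts of Lhab-A2 belong to Comamonadaceae, so moving a read between them changes neither the numerator nor the denominator. Rebuilding the reference tree would add work without helping to answer our question.

The analysis will proceed as follows.

1. We will remove primers, filter reads by quality, infer sequence variants, merge pairs and discard chimeras, using the same settings for every mesocosm.
2. We will inspect extraction blanks for contamination and confirm that every sample has adequate sequencing depth.
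3. We will classify variants with our usual confidence threshold, using a general database for those outside the freshwater collection. Chloroplast, mitochondrial and other nonbacterial reads will be removed.
4. We will sum all reads confidently assigned to Comamonadaceae, including those without a tribe label, and divide by the total bacterial reads in that sample.
5. We will compare logit-transformed proportions between treatments with Welch's t-test, treating each mesocosm as one replicate. We will report the effect estimate and its 95% confidence interval, and plot all twelve proportions.
6. We will record the database version and archive the reads and classification settings.

Our conclusions will concern the relative abundance of the family. We will not describe a change in that total as the response of any particular genus.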